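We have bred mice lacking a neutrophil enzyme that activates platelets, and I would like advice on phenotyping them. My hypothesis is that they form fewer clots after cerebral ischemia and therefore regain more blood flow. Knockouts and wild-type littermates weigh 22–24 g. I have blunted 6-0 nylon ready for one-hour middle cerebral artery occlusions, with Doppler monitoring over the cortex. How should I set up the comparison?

Give the filament a surface that promotes clotting. After uncoated nylon is removed, even wild types may recover over 80% of baseline flow, which could conceal any protection in your knockouts. Dip the blunted, disinfected tips repeatedly into a 1 mg/ml fibrillar collagen suspension and air-dry them, aiming for about 5 µg apiece, or 100 µg gained per twenty. Recovery should then be nearer a third of baseline, leaving room for the genotypes to differ. The evidence is limited, so first confirm in wild types that coated tips leave a sustained deficit compared with uncoated ones.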